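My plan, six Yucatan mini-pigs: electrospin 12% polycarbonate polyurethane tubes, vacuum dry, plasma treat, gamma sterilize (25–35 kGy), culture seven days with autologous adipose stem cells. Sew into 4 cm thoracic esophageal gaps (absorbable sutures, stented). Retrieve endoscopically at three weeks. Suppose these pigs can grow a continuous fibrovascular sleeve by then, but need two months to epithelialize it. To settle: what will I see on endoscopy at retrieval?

I first wonder whether the tube will still be sound at three weeks. Electrospun fibers expose a large surface to oxidants and enzymes, and gamma irradiation can cause some chain scission. But polycarbonate polyurethane is relatively biostable, generally degrading over many months to years. It would have to lose much of its strength in 21 days to tear or collapse, while a stent supports the lumen and new tissue increasingly shares the load. I don't expect that.

Next I ask what holds it in place, and whether pulling it out could tear the repair. That would require substantial ingrowth, but the small pores of an ordinary electrospun wall admit little tissue. The sleeve should form around the outside, joining the native ends. Meanwhile, the absorbable sutures will be weakening or working loose, depending on their material. I therefore expect a separable tube, perhaps with a few stitches to cut.

Then I consider the surface underneath. If the sleeve is continuous at three weeks but epithelialization takes two months, I am uncovering a closed but unlined conduit. Epithelium must advance about 2 cm from each end, and the adipose cells won't supply it. That raw tissue is likely to contract once unsupported, which matters for aftercare, although the stent should have kept it open until retrieval.

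So I expect to see a largely intact, probably discolored scaffold that is loose and unincorporated, and may well come out with the stent. Behind it should be a patent, continuous tube of red, granular fibrovascular tissue that bleeds easily and carries patches of fibrin. Pale squamous epithelium should be creeping in from both anastomoses, with the middle still bare. I would read that as the expected stage of healing, check for leaks, and re-stent until the lining is complete at around two months.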